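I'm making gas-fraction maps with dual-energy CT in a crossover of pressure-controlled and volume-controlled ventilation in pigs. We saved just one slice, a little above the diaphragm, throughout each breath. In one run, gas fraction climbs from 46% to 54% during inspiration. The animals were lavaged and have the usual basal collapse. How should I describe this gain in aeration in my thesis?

**Accepted answer:** Write, "Gas fraction rose eight percentage points in a fixed plane, probably understating the original tissue's gain."

Inflation shifts lung tailwards, so your inspiratory image shows tissue that started closer to the hila. Despite the basal collapse, that neighbouring tissue is denser, with roughly 0.3 percentage points less gas per millimetre. A few millimetres of travel would thus hide about one point.

One slice cannot support a numerical correction. Other groups' results are also mixed, so next time capture three adjoining slices simultaneously during ventilation and confirm that gas fraction decreases cranially.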